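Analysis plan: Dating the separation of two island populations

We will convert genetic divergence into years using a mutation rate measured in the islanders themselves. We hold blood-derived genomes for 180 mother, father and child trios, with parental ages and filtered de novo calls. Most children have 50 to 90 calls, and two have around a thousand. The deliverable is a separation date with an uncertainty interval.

Averaging all filtered counts is customary, but could inflate the rate and make the separation too recent. A deletion dominating a parent's blood hides transmitted alleles, which then pass filters as mutations.

Before calibrating, we will therefore map both extreme children's calls by position. Wherever calls concentrate, we will compare each parent's ratio of heterozygous to homozygous genotypes against the cohort and seek residual alternate reads. A cluster coinciding with parental loss of heterozygosity will be masked to check that the remainder suits the parents' ages, and that trio will be excluded from calibration.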